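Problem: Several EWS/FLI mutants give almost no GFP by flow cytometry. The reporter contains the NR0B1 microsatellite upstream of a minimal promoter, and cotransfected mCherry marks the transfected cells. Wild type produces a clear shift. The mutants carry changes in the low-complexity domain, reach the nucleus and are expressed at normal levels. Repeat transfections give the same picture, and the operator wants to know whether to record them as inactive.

Possible cause: An isolated repeat can understate activity, whatever the detector. A mutant that fails here may match wild type on the native promoter and retain partial endogenous function. Changing repeat length is not a dependable remedy.

Action: Put about 1.6 kb of NR0B1 promoter, with the same repeat allele and its transcription start site, before promoterless GFP. Run the whole panel on both reporters and their repeat-free versions, including wild type, empty vector and an EWS-domain deletion at comparable protein levels.

For each reporter, divide GFP/mCherry by the empty-vector ratio to obtain F, then calculate (F_mutant − 1)/(F_wild-type − 1). Do not average the two scores. Record "inactive in these assays" only when both fall within the deletion control's replicate range. Activity on one means context-dependent, and activity on both means active. Attribute induction to the repeat only if removing it lowers induction.

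Verification: This behavior is thinly documented. Check each class, negatives included, by knockdown, rescue and RNA sequencing in Ewing sarcoma cells, against wild-type rescue.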